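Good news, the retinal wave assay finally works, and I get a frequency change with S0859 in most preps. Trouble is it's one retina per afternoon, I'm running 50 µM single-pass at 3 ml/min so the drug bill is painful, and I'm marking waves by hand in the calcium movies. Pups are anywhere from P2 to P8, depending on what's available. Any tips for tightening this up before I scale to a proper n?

Before scaling, check whether gabazine mimics and occludes the effect. At 50 µM, S0859 can block GABA-A receptors in cultured neurons. If it does in retina, that alone could change wave frequency.

Narrow the age range too, say to P3 to P5, since waves and GABA's effect on them change with development and this may explain your nonresponders.

- Recirculate 15 to 20 ml of warm, continuously carbogenated solution, cutting drug use at least threefold over 20 minutes. Check pH and confirm that the effect matches single-pass.
- Keep the second retina oxygenated in the dark as a matched DMSO control, alternating the order.
- Automate detection by thresholding ΔF/F on a coarse grid and joining neighbouring active regions. Validate against your hand-marked movies, then freeze the settings.
- Fix the timing, perhaps 15 minutes each for baseline, drug after wash-in, and washout.

Count pups as your n, and set exclusions on baseline quality beforehand so that nonresponders stay in.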